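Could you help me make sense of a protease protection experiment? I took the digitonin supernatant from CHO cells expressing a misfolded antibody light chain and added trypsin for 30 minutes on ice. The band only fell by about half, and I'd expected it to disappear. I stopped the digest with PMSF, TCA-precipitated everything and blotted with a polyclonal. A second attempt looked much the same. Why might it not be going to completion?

My best bet is that some light chain sits inside small transport vesicles or ER fragments, which stay in the supernatant at 16,000×g. Repeat the digest with and without 1% Triton X-100. Blot for ERGIC-53 as well as BiP or PDI, which report ER rupture but can miss vesicles.

- If Triton lets digestion finish, membranes are probably shielding it, so your supernatant overestimates free light chain. Clear it at 100,000×g for 30 to 60 minutes, which should pellet the protected material. If BiP or PDI leaked, also permeabilize more gently.
- If it survives Triton, digestion may be too weak on ice. Omit protease inhibitors from the extraction buffer and try fresh trypsin at 100 µg/mL at 25 °C.
- If it still persists, suspect aggregation or a compact fold, and try proteinase K at 100 µg/mL.

Include untransfected cells too, since a cross-reacting band under your light chain could mimic protection.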